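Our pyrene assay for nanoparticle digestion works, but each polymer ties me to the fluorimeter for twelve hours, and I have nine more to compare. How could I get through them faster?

Run the digests in parallel outside the fluorimeter and use it only for readings. A twelve-hour reaction rarely needs continuous monitoring, and eight to ten points will usually define the curve. You could cover all nine polymers in two or three days.

1. Use your existing traces to choose the times. A reasonable start is 0, 0.25, 0.5, 1, 2, 4, 8 and 12 hours, with a 24-hour point for slow polymers.

2. Run three or four polymers per day in a covered heating block or shaking incubator, each in triplicate with a no-enzyme control. Match the polymer concentration and use one enzyme stock, keeping particle sizes similar because surface area affects the rate.

3. Stagger the enzyme additions by the time one reading takes, say two minutes, and read in the same order. Sixteen samples take about half an hour per round, so take the 15-minute point only in a separate short run for fast polymers.

4. Record only the wavelengths you need, mixing first and reading at the same temperature each time. Keeping each digest in its own capped cuvette saves rinsing and avoids transfer losses.

5. Include the polymer you have already measured in every run. It checks the new method against your continuous trace and reveals daily changes in enzyme activity. Compare initial rates or times to half the total change. If your signal peaks and then partly falls back, as I3/I1 can with end-labelled poly(ester amide) particles, compare times to the peak instead, adding readings around it and stopping once it has clearly passed.

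If you can borrow a heated fluorescence plate reader, all nine could run unattended overnight in one sealed black plate. This suits intensity or excimer measurements, but many readers cannot resolve pyrene's I1 and I3 bands, and pyrene can adsorb to plastic, so try your known polymer first. An automatic cuvette changer gives you typically four samples per night with your present optics.

If you only need a ranking and your signal moves in one direction, read everything at zero, two and twelve hours, then collect full curves for the interesting ones. With a signal that peaks, so few readings can make a fast polymer look slow. I'd leave raising the enzyme concentration until last, because rates can plateau once the particle surface is covered.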